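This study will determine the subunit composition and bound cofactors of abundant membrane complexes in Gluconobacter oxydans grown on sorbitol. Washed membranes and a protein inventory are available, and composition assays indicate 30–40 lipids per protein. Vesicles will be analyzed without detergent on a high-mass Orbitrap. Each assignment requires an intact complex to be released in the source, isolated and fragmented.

Conventional preparation would remove all glycerol and adopt a strong supercharger from synthetic-liposome work, overlooking how different these membranes are. Liposomes contain up to 1,000 lipids per protein, whereas our vesicles have little lipid to shed and are prone to aggregation that threatens long acquisitions. We will therefore use plain glycerol, which combines mild supercharging with membrane stabilization.

1. Membranes will be homogenized in 500 mM ammonium acetate and subjected to nitrogen cavitation, initially at 750 psi for 20 minutes on ice. Pressure will be adjusted until light scattering indicates uniform 100–200 nm vesicles.
2. Following cleanup on a 100 kDa filter, samples will contain 5% (v/v) glycerol, 500 mM ammonium acetate and approximately 300 μg/mL protein.
3. Uncoated 4–5 μm emitters will be operated at 1.2–1.5 kV with a platinum wire. Aperture and position will be standardized because initial droplet diameter affects supercharging.
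4. Surveys will begin at −160 V desolvation and 300 °C, with approximately 5 V in the collision cell.
5. Glycerol-free controls will be acquired at identical settings. The glycerol formulation will be accepted if it resolves more complexes without collision-cell activation and maintains signal throughout about 2,000 microscans. Any other concentration will face the same criteria.
6. Isolated precursors will be identified by combined electron-capture and collisional fragmentation. In separate subunit-ejection experiments, product masses and charges must add up to those of the precursor, and expected cofactors must be retained.

Step 5 will precede all identification work, since support for the formulation is limited, its concentration has not been optimized, and the lipid-ratio rationale remains a hypothesis. The measurement favors abundant proteins with large solvent-exposed regions, so failure to detect a deeply embedded protein will not be interpreted as absence.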